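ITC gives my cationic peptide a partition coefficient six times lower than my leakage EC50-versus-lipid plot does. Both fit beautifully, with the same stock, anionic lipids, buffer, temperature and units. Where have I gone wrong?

Probably nowhere. Leakage gives an apparent coefficient that can be severalfold above a direct binding measurement, however straight the line. This may be because dye release also depends on insertion and defect formation. The gap isn't predictable, so test it for your peptide.

Loading matters too, because bound cationic peptide neutralises the surface and weakens further binding. Leakage reflects the loading for half release, whereas ITC averages over the titration, often at higher loadings with tens of micromolar peptide in the cell.

To check, take the leakage slope as apparent bound peptide per lipid and the intercept as apparent free peptide, then place that point on your ITC binding isotherm. If it fits the same curve, loading explains the gap. Refit both with a Gouy-Chapman correction and compare coefficients. If the loadings don't overlap, repeat the ITC at 5 to 10 µM peptide, signal permitting. The value should rise if electrostatics dominates, though oligomerisation could reverse that.

Next, check accessible lipid. Counting the outer leaflet in one analysis and both leaflets in the other gives about twofold. Also look at the confidence interval on your leakage intercept, because the coefficient is slope divided by intercept, and a very straight line can still have an intercept barely above zero. Extra points at low lipid will tighten it.

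If a gap remains, measure free peptide at your leakage concentrations by pelleting sucrose-loaded vesicles or, if it has a Trp, splitting its emission spectra into free and bound bands. Use that for binding and the leakage fit for predicting doses, and report each coefficient with its method and concentration ranges.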